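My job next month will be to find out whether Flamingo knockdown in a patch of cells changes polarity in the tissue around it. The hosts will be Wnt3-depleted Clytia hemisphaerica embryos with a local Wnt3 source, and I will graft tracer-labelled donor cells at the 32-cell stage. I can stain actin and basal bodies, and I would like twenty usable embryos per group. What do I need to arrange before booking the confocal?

My first instinct is to measure every survivor, but the graft itself can turn host cells. One that integrates poorly forms a protruding rosette and acts as an aboral pole, with effects far into the host. I could blame Flamingo for that.

So I need control grafts in every session, with the same hosts, source, tracer and handling, omitting only the Flamingo morpholino. I also need spare embryos. Very roughly a third will protrude, so twenty flush grafts means about thirty survivors per group, and more to cover those landing near the source. Reversal is absent there, so a normal pattern would tell me nothing.

The crucial thing is to decide on shape before seeing polarity. I'll mount with spacers to avoid compression, take cortical actin z-stacks, and compare side views with ungrafted epithelium. I'll log protrusions, rosettes and elongated border cells, report their frequency in both groups, and exclude the protruding grafts.

Next come the angles. For each cell, Δx and Δy are the apical centroid's coordinates minus the basal body's, and the angle is atan2(Δy, Δx). Basal bodies normally sit orally, so the vector should point aborally. Anything offset by less than 1 µm goes down as unpolarised. I'll take circular means separately on the oral, lateral and aboral sides, each as atan2(mean sine, mean cosine). My replicates are embryos, however many cells I measure.

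What should I expect? Flamingo knockdown breaks continuity at the border and reverses aboral neighbours, leaving the other sides alone. A rosette instead has vectors converging on it, continuous across the border. Flush controls should be normal. If they turn the host too, I'll try injecting morpholino and tracer into one blastomere at the 16-cell stage, which is workable and avoids surgery, though it hasn't been shown to be better.

I'll book time for about forty embryos per group and draw my conclusion from flush grafts far from the source.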